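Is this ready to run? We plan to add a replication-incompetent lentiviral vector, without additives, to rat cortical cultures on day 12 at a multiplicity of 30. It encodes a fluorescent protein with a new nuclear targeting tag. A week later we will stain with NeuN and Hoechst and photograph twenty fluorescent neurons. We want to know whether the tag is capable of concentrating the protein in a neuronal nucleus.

Most people would worry about mistaking glia for neurons, but your NeuN stain covers that.

Less obviously, you are sending a particle towards cells embedded in their own secretions, and obstructed delivery makes responsive targets seem scarce or insensitive. A greasy inhibitor can likewise seem feeble against a transporter set in certain artificial lipids, possibly because it penetrates them poorly. In cultures of this age, hyaluronan-rich matrix appears to hold back vector, and two days or more with 10–30 U/mL hyaluronidase raises the fraction transduced.

You may well miss some neurons, then. However, that misleads only when the answer depends on how many cells are labelled, or on which ones. You are asking whether the tag can work at all, and will judge that inside cells that received it. An unlabelled neighbour cannot erase a bright nucleus, and vector alone should supply far more than twenty examples. Run it as written.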